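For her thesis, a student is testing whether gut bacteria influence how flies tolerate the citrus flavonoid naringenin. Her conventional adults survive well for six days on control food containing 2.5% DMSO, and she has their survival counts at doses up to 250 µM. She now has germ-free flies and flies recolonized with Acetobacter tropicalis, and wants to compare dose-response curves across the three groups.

A fly's tolerance of DMSO can depend on its microbes, and 2.5% can kill germ-free adults while conventional adults remain healthy.

**1. Why is it insufficient to keep her recipe and add a DMSO-free control?**

Solvent deaths would be mixed into every germ-free dose, making the bacteria appear to protect against naringenin. The added control would show that something had gone wrong, but could not recover the true curve.

**2. What should she prepare instead?**

She should start all three groups, conventional flies included, at 0.25% DMSO. Her top stock must be 250 µM divided by 0.0025, or 100 mM. After confirming that it dissolves, she should filter it and add 250 µL per 100 mL of food.

**3. How will she know that the new level is acceptable?**

The evidence is too narrow to guarantee it, so she must compare vehicle with DMSO-free food for six days in each group and sex. That includes the Acetobacter flies, which may be sensitive too. If the controls diverge, she reduces the solvent again. If they agree, she measures naringenin's effect against each group's own vehicle control.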